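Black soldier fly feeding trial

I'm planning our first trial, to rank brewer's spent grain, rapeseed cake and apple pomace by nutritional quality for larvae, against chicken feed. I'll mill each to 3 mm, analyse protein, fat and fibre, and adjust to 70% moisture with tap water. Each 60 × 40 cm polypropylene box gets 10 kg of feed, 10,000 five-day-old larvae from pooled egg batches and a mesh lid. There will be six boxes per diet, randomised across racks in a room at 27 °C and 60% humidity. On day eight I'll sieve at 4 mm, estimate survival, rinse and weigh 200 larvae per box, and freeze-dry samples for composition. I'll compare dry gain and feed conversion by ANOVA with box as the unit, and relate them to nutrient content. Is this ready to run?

Crediting growth to nutrients assumes that all the larvae live at the same temperature. That seems safe, with one room at 27 °C and randomised racks. But does the room set the temperature inside the feed? Each box holds 10 kg of moist, unsterilised material, which can heat like compost. A feed that microbes attack quickly is likely to heat early, while another may warm only once the larvae are large. Moderate warmth could flatter one diet and overheating could stunt larvae on another. Because the heat follows the feed, all six replicates would agree, and you would credit the difference to protein or fibre. Even matching readings on day eight could hide an earlier peak.

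Make one addition before running it. Measure core temperature in all 24 boxes at least daily from setup, and compare the height, timing and duration of the peaks. If the curves stay similar, heat is an unlikely explanation for your ranking. If they diverge, report performance as the combined effect of each feed and the conditions it generated, rather than as nutritional quality.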